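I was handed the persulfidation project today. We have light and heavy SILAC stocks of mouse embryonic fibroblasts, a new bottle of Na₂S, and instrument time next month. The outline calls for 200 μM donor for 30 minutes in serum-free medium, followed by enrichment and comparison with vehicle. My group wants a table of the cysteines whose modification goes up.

My first job is to find out whether this treatment raises anything. Sulfide cannot directly modify reduced thiols, and a pulse this short can leave almost no sites measurably higher, even when polysulfide or hours of GYY4137 raises most. I would still get a long identification list, because untreated cells yield plenty of enriched peptides.

I cannot assume failure either, since labs get different answers. Sulfide salts can clearly boost total persulfidation in other cells over 1 to 24 hours, and the reason for the difference has not been tested.

So I will pilot Na₂S against vehicle in our fibroblasts, with 200 μM Na₂S₄ for 30 minutes as the positive control. If the group wants susceptible sites, Na₂S₄ becomes the main treatment. If they care about sulfide itself, I will vary dose and duration in cells, since purified proteins can mislead.

At the bench, I will quench with trichloroacetic acid, label with iodoacetyl-biotin under denaturing conditions, mix light and heavy samples, and digest. After streptavidin capture, I will elute with TCEP, which frees persulfide peptides while ordinary thiol peptides stay bound, and alkylate with iodoacetamide. To check for disulfide-linked false positives, I will count bead-retained peptides carrying both alkylation labels, expecting about 1-2%.

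I will divide each ratio by the median ratio of non-cysteine peptides in the unenriched input, because centering the eluate would cancel a broad rise. I will also discard eluted peptides without cysteine, which may exceed 40%.

The full experiment needs four replicates with label swaps and quantification in three. I will require a 1.3-fold increase and p ≤ 0.05 in a one-sample t-test of log ratios, distrusting scattered hits that fail multiple-testing correction.

If both donors look flat, I will troubleshoot reagents, enrichment, and normalization. If only sulfide does, I will report no detectable induction and check total persulfidation in identically treated cells. Detection favors abundant proteins, so rare sites could still change, and sulfide could have other effects.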